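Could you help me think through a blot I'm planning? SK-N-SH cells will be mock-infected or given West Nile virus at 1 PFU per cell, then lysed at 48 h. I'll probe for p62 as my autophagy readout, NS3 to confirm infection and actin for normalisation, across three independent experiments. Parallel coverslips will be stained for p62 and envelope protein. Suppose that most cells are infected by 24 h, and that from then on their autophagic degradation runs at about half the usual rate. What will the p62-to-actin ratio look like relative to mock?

I'll follow p62 from its synthesis. Infection stress could raise transcription, while impaired translation could lower output. Cancelling halved degradation would require synthesis to fall by about half too. West Nile virus isn't known for drastic host shutoff, and stress induction would push the band upward, so this affects attribution more than direction.

Once made, p62 leaves mainly through autophagy. Halving that route moves the pool towards at most double its starting level. With a rough half-life of 6 to 24 hours normally, one day gets it about 30 to 75% of the way there. Uninfected cells and other disposal routes trim the increase slightly.

At lysis, aggregated p62 could be left in the pellet. That would matter if much of the excess were insoluble and the buffer mild, but whole-cell SDS lysis avoids it, and the coverslips would reveal bright aggregates alongside a flat blot. Detached cells take their actin with them, so modest losses shouldn't distort the ratio much.

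I expect p62-to-actin to be higher than mock, roughly 1.3 to 1.8-fold, with more p62 puncta in envelope-positive cells. To attribute that rise specifically to slower degradation, I'd add p62 mRNA and a bafilomycin comparison.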